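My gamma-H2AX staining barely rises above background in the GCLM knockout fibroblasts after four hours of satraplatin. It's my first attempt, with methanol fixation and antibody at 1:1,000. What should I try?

Try a longer exposure first. Satraplatin must be reduced and form DNA adducts, and much of the gamma-H2AX appears only when replication forks meet them, so four hours is early. Sample at 8, 24 and 48 hours with roughly 5 and 20 µM, using fresh drug. Keep the fibroblasts around 50% confluent, since contact inhibition will suppress the signal.

The staining is the next suspect, so include 10 to 25 µM etoposide for one to two hours. Methanol usually works, but if that control is weak, fix in 4% paraformaldehyde for 15 minutes, permeabilise in 0.25% Triton X-100 for ten, and block in 3% BSA. Compare antibody at 1:250, 1:500 and 1:1,000 overnight at 4°C, with a secondary-only well.

The knockout could also contribute. Low glutathione may raise baseline damage, but doesn't establish poor activation, since evidence on its role in Pt(IV) reduction is mixed and other reductants can activate satraplatin. Run wild-type cells alongside, plus 10 µM cisplatin for 24 hours, made up in saline because DMSO inactivates it. Cisplatin needs no reduction, so if both lines respond to it but only wild-type responds to satraplatin, suspect activation or uptake. In that case, check total and DNA-bound platinum in both lines by ICP-MS. Less on DNA despite similar uptake points to impaired activation.

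Quantify total intensity per nucleus, because platinum can give diffuse staining that focus counting misses. If the rise is still marginal, add a 30-minute EdU pulse before treatment and score the labelled cells, or check by western blot.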